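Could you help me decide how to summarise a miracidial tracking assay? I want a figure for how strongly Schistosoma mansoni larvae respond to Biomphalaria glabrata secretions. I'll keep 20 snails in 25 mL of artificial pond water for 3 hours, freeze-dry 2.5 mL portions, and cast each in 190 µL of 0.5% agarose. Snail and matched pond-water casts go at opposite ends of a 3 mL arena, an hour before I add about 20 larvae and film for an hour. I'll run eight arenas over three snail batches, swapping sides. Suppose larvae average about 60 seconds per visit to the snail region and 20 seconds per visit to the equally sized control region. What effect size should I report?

Report a threefold longer mean visit to the snail region, alongside the absolute difference of 40 seconds (60 versus 20). Calculate the snail-to-control ratio in each arena, average the eight log ratios, and back-transform to get the estimate and its 95% confidence interval. Larvae sharing an arena and making repeat visits are not independent replicates. Plot the arenas by snail batch, and allow for batch in the interval if they cluster.

The regions are equal in size and the sides are swapped, so the ratio is a fair measure of how strongly the secretions retain larvae. You might wonder whether freeze-drying creates an unnatural stimulus, since the cast is about 13 times as concentrated as the original water. However, it releases only 2.5 mL worth of secretions into a 3 mL arena, giving a local gradient much as a snail would. Freeze-drying generally preserves the nonvolatile glycoconjugates and peptides that miracidia respond to, and your control cast carries the same concentrated salts. The threefold figure stands as your effect size.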